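An extra gene cluster is put into Streptomyces bacteria to make them yield more antibiotic. Success is usually attributed to having two copies. Yet a lone copy moved to the insertion site can do equally well, possibly because that location favours expression.

In flow cytometry, a tube lacking certain antibodies is used to define unstained cells. Mast cells, however, bind antibodies regardless of their target, and so get counted as other blood lineages. Matched antibodies of irrelevant specificity expose the mistake.

Both comparisons leave out the whole addition, when only one of its properties is in question.

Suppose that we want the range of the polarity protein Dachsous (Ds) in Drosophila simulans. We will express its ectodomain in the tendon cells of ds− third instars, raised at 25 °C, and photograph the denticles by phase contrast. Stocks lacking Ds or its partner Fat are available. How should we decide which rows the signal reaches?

A transgene also brings several things at once: an activity, a quantity of product and a place where it accumulates. Measured against no transgene, all their consequences are assigned to the activity. Binding to Fat corresponds here to copy number or antibody specificity, and everything else about expressing Ds corresponds to the insertion site or the stickiness. The range could therefore come out too long, suggesting a relay that doesn't exist.

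In D. melanogaster, rows two cells from the source shift weakly even when Fat is absent and Ds–Ft bridges cannot form. The reason is unknown, and D. simulans needs its own test. Raise ds− and ft− larvae, each with the driver alone and with the driver plus the same Ds construct. Score at least five per genotype blind, taking each row's polarity as anterior-pointing minus posterior-pointing denticles, divided by all denticles. Subtract each mutant's own baseline. The range ends at the farthest row whose shift toward the source exceeds the ft− shift, provided that the cells in between respond too.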